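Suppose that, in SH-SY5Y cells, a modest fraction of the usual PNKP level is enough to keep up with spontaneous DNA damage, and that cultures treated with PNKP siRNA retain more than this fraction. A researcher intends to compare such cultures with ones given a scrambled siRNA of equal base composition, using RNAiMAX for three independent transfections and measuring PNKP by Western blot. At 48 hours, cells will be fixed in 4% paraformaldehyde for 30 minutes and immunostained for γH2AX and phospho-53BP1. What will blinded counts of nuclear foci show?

I start by setting the supply of DNA damage against the capacity to repair it. A cell suffers roughly ten thousand or more single-strand breaks a day, on the order of ten a minute, and many need PNKP to restore ligatable ends. Most are repaired within minutes. Double-strand breaks, which these foci mainly report, are far rarer, perhaps tens per cell cycle. If the remaining PNKP keeps up, as supposed, no backlog builds, and 48 hours gives no more opportunity for accumulation than a shorter period. Nothing here adds a damage load that would saturate the remaining enzyme.

Could the average on the Western blot conceal cells that have fallen below the threshold? Transfection is uneven, so a few might. But if, for illustration, 5% of cells gained three foci each, the mean would rise by only 0.15 per nucleus, against a rough background of one to a few. A clear increase would need a substantial, severely depleted population, and I have no reason to assume one.

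I also wonder whether the siRNA could cause damage signalling through off-target toxicity, since matching base composition does not match seed sequences. To change the result, this particular sequence would have to provoke appreciable replication stress or cell death within two days. That happens with some siRNAs, but it is not the usual outcome at ordinary doses, and apoptosis tends to give pan-nuclear or ring-shaped γH2AX that can be distinguished from discrete foci. Any stress from RNAiMAX itself is shared by both groups.

I therefore expect similar, low counts of γH2AX and phospho-53BP1 foci in both groups, with no reproducible increase despite a clear reduction in PNKP on the blot. Both will contain some foci, especially γH2AX in replicating cells. This would reflect spare repair capacity and would not show that PNKP is dispensable.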